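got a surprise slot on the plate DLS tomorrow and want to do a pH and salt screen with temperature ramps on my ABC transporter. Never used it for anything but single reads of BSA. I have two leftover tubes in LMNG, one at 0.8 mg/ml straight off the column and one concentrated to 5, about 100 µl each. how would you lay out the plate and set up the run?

I'd run 12 conditions in duplicate from the 5 mg/ml tube, provided it looks clean. Spin both tubes for 10 minutes at top speed and read each first. Expect a radius of roughly 6 to 9 nm. If the concentrate is clearly larger or broader, use the 0.8 instead, diluted twofold into about six wells.

1. In a 384-well plate, cross pH 6, 7, 7.5 and 8 with 50, 150 and 500 mM NaCl. Use filtered 50 mM MES or HEPES, as Tris drifts more on heating.
2. Mix 3 µl protein with 27 µl buffer per well, giving 0.5 mg/ml and using 72 µl. Keep LMNG in the diluent low, around 0.002%, since micelles scatter too.
3. Add buffer blanks and two wells of the undiluted 0.8 stock, which has less accumulated LMNG.
4. Spin the plate for a minute at 1,000 g to remove bubbles, and cover with paraffin oil or a compatible seal.
5. Read everything at 25°C with auto-attenuation, using five acquisitions of 3 seconds, then ramp to 70°C or the instrument's limit. About 0.1°C/min gives a reading every degree or so and takes nearly eight hours. For a shorter slot, use 0.25°C/min and read blanks only initially.

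Rank conditions by the temperature at which radius starts rising, and ignore sizes after gross aggregation. Only rank wells from the same tube and dilution, since the onset may shift with protein and detergent concentration even when their ratio is unchanged.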